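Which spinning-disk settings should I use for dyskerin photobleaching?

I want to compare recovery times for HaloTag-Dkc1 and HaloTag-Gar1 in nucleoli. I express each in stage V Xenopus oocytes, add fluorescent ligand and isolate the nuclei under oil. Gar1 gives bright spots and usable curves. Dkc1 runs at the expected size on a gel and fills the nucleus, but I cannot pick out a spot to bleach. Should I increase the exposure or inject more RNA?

Neither is likely to help. Move the Dkc1 experiment into embryos, where tagged dyskerin does accumulate in nucleoli.

Photobleaching reports only on molecules that carry your label. Your oocytes assembled their nucleoli before you injected, and their unlabeled dyskerin probably sits in cores that rarely exchange. Gar1 and Nhp2 can join such nucleoli, whereas new Dkc1 and Nop10 do not visibly build up there. Any recovery you recorded could mostly reflect free protein diffusing, whichever microscope you used.

Inject the same mRNA at the one- or two-cell stage, starting with 100–500 pg and reducing it as far as the signal allows. Label and image about a day later, once gastrulation is over. Before bleaching, confirm that background-corrected nucleolar intensity divided by nucleoplasmic intensity is clearly above one. Measure Gar1 there as well, so that both curves come from the same kind of cell.

Don't report the missing oocyte spots as proof of slow exchange. That is a plausible explanation, but the rate has not been established.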